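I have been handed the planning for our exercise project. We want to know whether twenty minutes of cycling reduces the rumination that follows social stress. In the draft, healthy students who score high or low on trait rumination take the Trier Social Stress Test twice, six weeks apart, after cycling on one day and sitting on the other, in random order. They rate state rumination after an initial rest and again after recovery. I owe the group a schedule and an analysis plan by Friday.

First I need to ask whether visit two will give cycling anything to reduce. My instinct is to assume a somewhat smaller response, but reliable increases over the opening baseline can nearly disappear on repetition, even in high ruminators. Pulse, stress and negative affect can still climb, so they won't tell me.

I'll budget for a few percent of reliable increases, allowing for zero to about one in eight, and simulate power with zero and negative mean changes too. I'll recommend parallel groups, each stressed once. If the crossover goes ahead anyway, I'll prespecify a first-visit comparison between groups and recalculate its power.

The schedule also has a gap. Perhaps a third of high ruminators could finish visit two reliably below baseline, and I would be tempted to call that relief. Yet scores can sink before the speech, concealing a later rise. I'll add a rating immediately before the stressor. Since it won't follow rest, I'll keep the original two, with matched rest periods.

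For each person and each baseline, I'll compute the reliable change index, (post − pre) / (SD × √(2 × (1 − r))), using the baseline standard deviation and the scale's reliability, r. The denominator stays fixed across visits. Within each visit and trait group, I'll count values above 1.96, below −1.96 and in between. Error alone gives about 2.5% per tail.

Then I'll compare baselines across visits, since a higher second one would hint at anticipation. I'll plot raw scores by visit and put order in the model. A cycling effect that changes sign with order points to a visit effect. If both baselines show chance-level increases and no mean rise, visit two says little about prevention.

These expectations rest on narrow evidence, mostly from healthy young women receiving brain stimulation. I'll pilot both exposures with our procedure and measure rumination directly.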